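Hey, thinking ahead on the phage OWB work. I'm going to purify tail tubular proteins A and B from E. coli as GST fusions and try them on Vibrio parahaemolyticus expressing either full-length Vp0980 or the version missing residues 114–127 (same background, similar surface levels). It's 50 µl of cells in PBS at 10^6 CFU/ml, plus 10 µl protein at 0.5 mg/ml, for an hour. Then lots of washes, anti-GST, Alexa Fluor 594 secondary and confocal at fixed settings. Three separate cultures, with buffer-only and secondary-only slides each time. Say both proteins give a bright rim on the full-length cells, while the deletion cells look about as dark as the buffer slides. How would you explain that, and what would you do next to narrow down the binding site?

My first thought is that this staining routine comes from fixed, adherent cells, and relies on cells staying put and the target being accessible. You have only about 50,000 bacteria, which washing could remove, and an outer membrane that excludes antibodies. But bright rims show that enough cells and accessible target remain, and surface levels are similar between strains. Provided the dark fields contain cells, neither worries me much.

Could GST be doing the sticking? Both proteins carry it, and the blank slides don't test it. However, general stickiness of GST or anti-GST would light up the deletion cells too. It would have to depend on those same 14 residues to explain your result, which seems unlikely. I'd include GST alone next time without expecting it to change the reading.

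Could the deletion distort a site elsewhere? Similar surface levels argue against gross misfolding, though a local change remains possible, so I'd distinguish needing these residues from touching them.

My explanation is that both tail proteins bind Vp0980 in a way that requires residues 114–127, most likely because these form all or part of the binding site. Next I'd replace blocks of three or four residues with alanine, check surface levels, and resolve the important blocks into single substitutions. I'd titrate A and B separately, since your roughly micromolar dose could mask weakened binding. Competition with a 114–127 peptide against a scrambled version would support direct contact, although failure could just reflect peptide shape. Finally, I'd test whether the nonbinding mutants also lose OWB adsorption.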